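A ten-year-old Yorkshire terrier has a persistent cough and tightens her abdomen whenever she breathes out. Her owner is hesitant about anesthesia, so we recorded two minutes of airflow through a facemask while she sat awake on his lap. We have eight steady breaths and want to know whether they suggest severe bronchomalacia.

Plot her flow and volume against time, and measure the share of expiration remaining once flow falls from its peak to below 25% of that peak.

This follows from how affected dogs empty, with a quick push and then a trickle. Volume equals mean flow multiplied by duration. Suppose the push averages 200 mL/s for 0.3 seconds and the trickle 10 mL/s for 0.9 seconds. They move 60 and 9 mL. The trickle then fills 75% of a time axis but only 13% of a volume axis, so her flow-volume loop could look unscooped despite markedly abnormal emptying.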